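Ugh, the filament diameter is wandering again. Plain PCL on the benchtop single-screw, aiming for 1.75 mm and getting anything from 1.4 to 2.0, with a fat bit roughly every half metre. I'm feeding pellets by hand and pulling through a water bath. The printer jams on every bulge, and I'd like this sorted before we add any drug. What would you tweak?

My best bet is surging from hand feeding, so keep the hopper at a steady level. If you're also pulling by hand, use a motorised puller, since each change of grip leaves a bulge.

If it persists, time the bulges:

- If they come once per screw turn, slow the screw and cool the feed throat, because PCL gets sticky early.
- If they match the puller or spool rotation, fix the slip or snag.
- If they match neither, the strand may be too soft or overstretched. Try a die temperature around 80 °C, less drawing and a cold bath a few centimetres away.

Allow ten minutes between changes, and aim for 1.70 to 1.80 mm over several metres before adding drug.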